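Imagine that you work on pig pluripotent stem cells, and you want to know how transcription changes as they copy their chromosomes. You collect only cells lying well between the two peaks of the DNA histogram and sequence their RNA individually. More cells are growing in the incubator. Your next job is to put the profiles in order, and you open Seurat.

Notice that these are all S-phase cells, and quite unlike the human tumors behind Seurat's markers. Two negative scores automatically mean G1. You might expect that in a quarter of cells, yet in replicating mouse embryonic stem cells it can exceed half, with scarce S and G2/M calls marking early and late S. For pigs, we need to check. So trust your sort, and sequence DNA and RNA together from additional cells. Calculate each cell's fraction of replicated bins against G1 controls, find genes that follow that fraction, and order your original profiles with those genes.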